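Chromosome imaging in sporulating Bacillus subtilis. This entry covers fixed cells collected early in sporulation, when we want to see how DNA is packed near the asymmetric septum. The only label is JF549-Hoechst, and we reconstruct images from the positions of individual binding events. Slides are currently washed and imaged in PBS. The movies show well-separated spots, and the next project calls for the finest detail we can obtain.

The PBS is the detail to question. Although binding supplies the blinking, this probe can be brighter in Tris with cysteamine (MEA), without appreciably shorter events. That evidence comes from fixed E. coli and whole recipes, so verify it in Bacillus.

1. Treat with 0.5% Triton X-100 for 45–60 minutes and wash, to give the probe access.
2. Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl. Set pH 8.0 last, because MEA shifts it. An oxygen scavenger is unnecessary.
3. Titrate probe from 400 towards 800 pM, keeping spots separate for reliable fitting.
4. Collect 10,000–15,000 frames under inclined illumination at 1–5 kW/cm². Exposures of 20–30 ms match the brief binding.
5. Image the same cells identically in PBS, with at least three washes between buffers to limit carryover.
6. Compare photons per frame and nearest-neighbour precision before merging, since merging pools photons across frames.
7. Check for similar event durations and a steady localisation rate, to detect induced blinking. If both hold and brightness improves, adopt the recipe and merge consecutive localisations.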